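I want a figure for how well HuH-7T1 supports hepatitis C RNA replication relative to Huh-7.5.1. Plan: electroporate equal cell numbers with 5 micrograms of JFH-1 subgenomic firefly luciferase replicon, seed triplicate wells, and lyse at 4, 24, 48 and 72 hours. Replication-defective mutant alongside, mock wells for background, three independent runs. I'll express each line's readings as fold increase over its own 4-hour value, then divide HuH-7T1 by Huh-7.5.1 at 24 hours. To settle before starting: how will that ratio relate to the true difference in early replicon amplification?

The 4-hour reading is a valid denominator if it reflects translation of input RNA. JFH-1 replicates quickly, but it must first make its replicase, build replication membranes and copy a negative strand, so new templates should contribute little by then. Dividing by this value therefore largely cancels differences in delivery, survival and translation. Similar wild-type and defective-mutant signals at 4 hours would confirm this.

Residual input could distort the 24-hour reading if it decayed differently in the two lines, but it would have to be a substantial share of the signal. Firefly luciferase turns over within hours, and replicating JFH-1 should exceed the mutant by roughly a hundredfold or more, making this contribution negligible.

A replication ceiling could compress the difference. However, JFH-1 signal is usually still rising at 24 hours and peaks around 48 hours or later, so this mainly affects the later readings, and the time course will reveal an unusually early plateau.

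The ratio should therefore track the true difference in early amplification, in direction and approximate size. A value of 0.5 means that HuH-7T1 achieves about half the net amplification per unit of translated input between 4 and 24 hours. The plan can proceed as written.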